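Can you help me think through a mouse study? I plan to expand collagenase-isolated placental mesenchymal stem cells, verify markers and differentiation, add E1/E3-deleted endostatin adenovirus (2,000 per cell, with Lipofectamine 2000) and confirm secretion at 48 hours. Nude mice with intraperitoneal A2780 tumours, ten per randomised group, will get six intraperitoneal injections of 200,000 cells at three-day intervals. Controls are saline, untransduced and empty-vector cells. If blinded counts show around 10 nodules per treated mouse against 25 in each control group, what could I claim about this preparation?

Starting with the cells, your marker and differentiation checks precede transduction, so a heavy virus dose with lipid could alter them afterwards. To explain your result, though, that damage would have to suppress tumours only in the endostatin arm. Empty-vector cells get the same treatment and match saline. The cells also need only survive and secrete, rather than differentiate, and you confirm secretion at 48 hours. The vector cannot replicate in them and expression will fade, but dosing every three days replenishes it.

Virus that never enters the cells either leaves with the medium or travels into the mouse, where it could transduce peritoneum or tumour. The input is 400 million per dose of cells, but ordinary washing should leave roughly a percent or less free. That is unlikely to rival repeated doses of heavily transduced cells, and it would still be endostatin delivered by your preparation.

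The secreted protein then reaches peritoneal implants or is absorbed and cleared. Restricting their blood supply could leave some too small to see, so your final count omits microscopic disease. This limits claims of eradication, but keeping that many deposits below visible size would itself be an antitumour effect.

You could therefore claim that repeated intraperitoneal dosing with this preparation reduced visible A2780 nodules by about 60% in nude mice, and that the effect depended on the endostatin transgene, since neither cell control helped. Tumour homing, retained multipotency, an antiangiogenic mechanism, longer survival and superiority over virus alone would each need their own measurements.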